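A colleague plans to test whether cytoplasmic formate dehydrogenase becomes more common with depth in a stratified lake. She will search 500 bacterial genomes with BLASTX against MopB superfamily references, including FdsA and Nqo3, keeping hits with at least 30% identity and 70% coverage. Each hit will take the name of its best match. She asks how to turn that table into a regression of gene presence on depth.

Her presence calls need work first. Apparent complex I Nqo3 subunits, which lack the metal ligand, can be labeled formate dehydrogenase even with Nqo3 among the references. Evidence is thin and the rate unknown, so she should check her own table. She should translate every formate dehydrogenase hit, however strong, align it with references, and look for cysteine or selenocysteine at the ligand position, accepting in-frame UGA as candidate selenocysteine. The accuracy gained is unmeasured, but the check is cheap. She should fit a logistic regression on depth using only the calls that pass.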